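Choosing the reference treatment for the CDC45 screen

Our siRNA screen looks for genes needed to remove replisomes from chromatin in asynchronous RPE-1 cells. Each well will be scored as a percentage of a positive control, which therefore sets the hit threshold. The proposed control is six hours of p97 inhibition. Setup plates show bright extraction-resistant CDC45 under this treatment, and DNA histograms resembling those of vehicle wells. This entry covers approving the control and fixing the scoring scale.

Approve the control only after showing that cells advance through S phase during treatment. Inhibiting p97 appears to stall all phases together, which preserves the histogram. CDC45 on stalled forks could then inflate the reference and push real hits below threshold. Arrest outside S phase is inferred from markers, so test our line at our dose.

1. Label parallel cultures with 10 µM EdU for 20 minutes **before adding drug**, and fix one immediately. This marks a cohort and records where it started.
2. Wash the others and add inhibitor or vehicle. Removing EdU keeps later entrants to S phase out of the cohort.
3. Fix at three hours, six hours, and when a pilot shows vehicle cells finishing S phase. The last sample makes any lag easier to see.
4. Stain for EdU, DNA and phospho-histone H3, which report cohort membership, progress and mitosis.
5. For undivided EdU-positive cells, calculate position = (mean DNA signal − G1 peak)/(G2 peak − G1 peak). Compare its rise from about 0.5 towards 1 between conditions, because this is the deciding measurement. Also count labelled cells reaching 4N or returning to G1, since divided cells drop out of the mean.
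6. Confirm that the vehicle cohort moved. Otherwise the comparison tells you nothing.
7. Compare mitotic fractions, and give separate cultures a final EdU pulse. Expect the inhibitor to lower both readings. The final pulse measures current synthesis but cannot show distance travelled.
8. Inspect G2 gates, because the inhibitor dims CENPF and yields smaller G2 nuclei.
9. Accept the control if progression and synthesis match vehicle and the excess CDC45 is in G2. If the cohort lags, even DNA-matched cells may mix stalled and terminated replisomes. Scale the screen to LRR1 or UBXN7 depletion instead, once you have verified retention with normal EdU incorporation.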